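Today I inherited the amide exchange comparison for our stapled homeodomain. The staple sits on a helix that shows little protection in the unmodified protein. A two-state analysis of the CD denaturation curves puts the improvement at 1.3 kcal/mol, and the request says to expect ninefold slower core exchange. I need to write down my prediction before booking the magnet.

CD signal comes from every helix, while the slowest amides exchange only when the core opens. Stapling a loose helix can therefore inflate the fitted global gain. I predict little core slowing, with ninefold a likely ceiling, and larger effects near the staple. The precedent is slim, so I'll check by sampling both proteins identically: early for the stapled helix, densely from a quarter to three times the parent's core half-life, and occasionally later. Assuming EX2 and equal intrinsic rates, I'll calculate global ΔΔG = RT ln(k_parent/k_stapled) from core amides alone.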